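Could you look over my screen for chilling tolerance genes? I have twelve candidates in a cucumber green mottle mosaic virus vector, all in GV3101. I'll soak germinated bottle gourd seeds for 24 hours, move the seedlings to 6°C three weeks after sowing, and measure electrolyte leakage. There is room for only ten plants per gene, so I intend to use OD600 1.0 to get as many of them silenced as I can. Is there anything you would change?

Yes, lower the OD600 to 0.4. In this soak, the denser suspension silences fewer plants. Going by bleaching with a phytoene desaturase marker, you can expect about nine of your ten seedlings to be silenced at 0.4, but only two or three at 1.0, which could easily hide a real chilling gene. Include that marker to check the batch. If you later switch species, vector or soak length, compare a few densities with it first, since the optimum there is unknown. For these twelve candidates and their controls, use 0.4 throughout.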